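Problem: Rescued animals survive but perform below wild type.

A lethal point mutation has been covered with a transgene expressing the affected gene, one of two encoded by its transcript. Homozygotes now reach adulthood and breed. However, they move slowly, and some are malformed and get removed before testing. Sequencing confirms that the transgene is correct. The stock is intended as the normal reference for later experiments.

Rebuild the transgene so that it carries both coding sequences intact, in their natural arrangement. A mutation assigned to one gene can also reduce the other protein made from that message, possibly by changing RNA stability or translation. Replacing the named gene leaves this second shortage in place. Animals may have enough to live but too little to develop and move normally, and using them as a reference understates normal performance.

Complete the repair as follows.

1. Retain the promoter that rescued survival. Switching to a native promoter would require fresh validation. Leave the partner's active site alone, because an inactive enzyme cannot replace missing activity.

2. Confirm the cause with replicated western blots for the partner. Include controls, unrescued mutants, the old rescue and the new rescue, all sampled before unrescued animals die.

3. Express each result as (partner signal ÷ loading signal) ÷ (the same ratio in controls). If the value is low in mutants and the old stock but recovers in the new stock, the allele affects both proteins.

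4. Stop removing malformed animals before scoring. Record them as a fraction of all emerging adults, and examine other traits linked to loss of the partner.

5. Run the intended assay alongside background-matched wild type. Recovery of one trait does not guarantee recovery of another.

6. Test for overdose in wild type carrying zero, one or two transgene copies, using matched insertion-site controls. Tolerance of these doses does not establish that strong overexpression is safe.

This diagnosis rests on a single well-examined allele, so let your blots decide. If the partner is normal in your mutants, single-gene rescue remains appropriate, and you should examine transgene expression, insertion site and genetic background. If it is low, keep the old stock for studying partial deficiency of the partner.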